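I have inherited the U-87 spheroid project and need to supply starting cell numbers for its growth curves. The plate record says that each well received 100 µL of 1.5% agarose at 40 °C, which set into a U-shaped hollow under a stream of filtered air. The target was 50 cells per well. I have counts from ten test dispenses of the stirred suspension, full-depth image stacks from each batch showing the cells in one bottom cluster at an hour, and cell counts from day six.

My first question is whether anything separates the cells dispensed from the cells that started each spheroid. That gap can open when agarose is cast against a solid mold. Taking the mold out may damage the walls, which then trap cells mechanically, often for days, even if the mold was polished or coated. With such wells I would treat the dispensed count as a maximum until I had seen the walls.

These hollows were shaped by air, so there was no mold to tear away from the gel. The stacks agree, since they cover the whole depth and show the cells together at the bottom. I can use the delivered count in the ordinary way.

First, I will average the ten test dispenses and calculate their standard deviation. That mean is my starting number, since 50 was simply what we were aiming for. The suspension was stirred, so the test dispenses should represent what the wells received.

Second, I will set time zero at one hour after seeding, when the images were taken. Very little division will have happened by then.

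Third, I will divide each day-six count by the mean starting number to get fold expansion. The base-two logarithm of that ratio gives net population doublings.

Fourth, I will summarize expansion across wells with its mean and standard deviation, remembering that some of the spread comes from ordinary variation between dispenses.

Finally, I will write down the target of 50, the measured delivery and its spread, the numbers of dispenses and wells, the starting time, and how the wells were made. One sentence will note that the images showed the cells collected at the bottom.

I have nothing to subtract and no reason to set up another plate. The growth curves can be drawn from the files I already have.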